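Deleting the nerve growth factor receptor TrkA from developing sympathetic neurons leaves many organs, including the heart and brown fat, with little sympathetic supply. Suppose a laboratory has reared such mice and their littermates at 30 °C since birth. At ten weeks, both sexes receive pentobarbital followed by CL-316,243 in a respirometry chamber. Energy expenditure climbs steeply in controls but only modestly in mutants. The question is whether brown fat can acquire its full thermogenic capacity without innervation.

These traces cannot settle the question, because brown fat burns fuel only as fast as oxygen arrives. Pentobarbital weakens cardiac output and ventilation, and animals without sympathetic reflexes probably cannot restore them. A large deficit can thus appear over normal tissue, however carefully doses are matched. The evidence is narrow and the mechanism inferred, so two complementary measurements are needed.

**The main measurement is calorimetry without anesthesia.** Each mouse is weighed and recorded alone at 33 °C, which minimizes cold-driven heat production. After about 90 minutes of acclimation, a saline injection shows its reaction to handling. A settling period follows, chosen from pilot traces and identical across groups. CL is then injected under the skin at 1 mg/kg, and recording continues for about three hours.

Induced energy expenditure (EE) equals the sustained mean minus the settled baseline. A shared window of roughly 40–180 minutes is suitable if it misses both injection spikes. Genotypes are compared within each sex using `induced EE ~ genotype * sex + body mass`, with activity examined as a competing explanation. Much of the original gap may close, although some can remain.

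**The supporting measurement removes the circulation altogether.** Fresh brown fat is digested with collagenase, and the suspension's steady respiration is read first unstimulated, then after CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM) in turn. Genotypes run in parallel and exchange chambers on repetition. Basal and basal-normalized rates are both reported. The latter express responsiveness, so judging the entire depot also requires its mass, UCP1, and respiratory chain proteins. Normal findings place any remaining deficit elsewhere in the body.

Warm rearing matters to this interpretation. At 22 °C, controls would recruit brown fat through their nerves, creating a true difference that brief warming would not erase and anesthesia could magnify.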